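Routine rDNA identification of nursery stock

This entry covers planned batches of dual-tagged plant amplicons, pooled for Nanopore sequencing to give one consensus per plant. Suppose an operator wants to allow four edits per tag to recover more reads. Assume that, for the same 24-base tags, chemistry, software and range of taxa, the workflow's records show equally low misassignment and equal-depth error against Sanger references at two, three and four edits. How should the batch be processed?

Each amplicon receives its specimen's tags before pooling. The sequencer makes mistakes in those tags just as it does in the insert, so the software must tolerate some edits to return reads to their owners. Greater tolerance recovers more reads.

It can also spoil the result. With R9 rDNA reads and 15-base tags at least ten apart, four edits mixes samples in broad pools and raises plant consensus error about tenfold over two. Here, however, the records cover this very workflow and show that neither misassignment nor error rises. The looser setting is appropriate, and tightening it would discard useful reads.

1. Demultiplex at four edits, requiring both tags. This is the configuration that the records support.
2. Apply the workflow's usual quality and length filters, because poor reads and fragments make a weaker consensus.
3. Count the reads left for each plant. Require at least 30 and aim for 100 or more, since even correctly assigned reads need depth to outvote their errors.
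4. If the depth target has not been set, repeatedly subsample a few well-covered plants at several depths and compare each consensus with its reference. Accuracy can level off anywhere from about 50 reads to several hundred or more, so use the depth at which it does so here.
5. Build and polish one consensus per plant. With assignment working properly, this removes most ordinary read errors.
6. Put any plant below the required depth into the next pool. More sequencing adds reads without taking the edit limit beyond the range covered by the records.
7. Record the tags, chemistry and software settings so that the analysis can be repeated, and report the identifications from the four-edit consensuses.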